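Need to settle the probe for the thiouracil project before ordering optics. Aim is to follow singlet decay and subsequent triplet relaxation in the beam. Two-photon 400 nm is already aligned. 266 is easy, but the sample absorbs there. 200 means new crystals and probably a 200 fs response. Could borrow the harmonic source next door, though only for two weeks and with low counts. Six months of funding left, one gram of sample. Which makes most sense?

I'll develop the experiment with two-photon 400 nm and book the harmonic source for the decisive run. Relaxed triplets may need more than 6.2 eV to ionise efficiently, so only the harmonics can reliably distinguish decay from population slipping out of view. Ionisation tends to leave the existing hole in place, so I'll calculate each state's gap to the cation state with the same hole, and watch for any near or above 6.2 eV.

New crystals can wait. Using 200 nm gives the same 6.2 eV and blurs the earliest decay, so it's my fallback if intermediate resonances confuse the spectra. At 4.66 eV, 266 falls short and adds probe-induced dynamics.

I'll first measure sample consumption at the lowest workable oven temperature and reserve half the gram. With low counts, the borrowed fortnight should go on about ten delays chosen from the 400 nm scans, covering the few-picosecond range even if it looks flat, with interleaved pump-off spectra and ground-state bleach as a population check.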